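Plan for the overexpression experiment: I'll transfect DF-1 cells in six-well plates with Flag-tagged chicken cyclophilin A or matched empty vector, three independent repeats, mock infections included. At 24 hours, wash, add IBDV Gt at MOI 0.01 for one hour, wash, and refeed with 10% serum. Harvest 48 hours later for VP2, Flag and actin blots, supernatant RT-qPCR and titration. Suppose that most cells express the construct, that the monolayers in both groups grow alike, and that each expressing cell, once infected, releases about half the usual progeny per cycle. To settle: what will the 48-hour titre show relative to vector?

The titre measures infectious particles accumulated in the medium. At MOI 0.01, about 1% of cells are infected initially, so the harvest reflects several rounds of spread, roughly three or four. If 70–80% of cells express the construct, average output per round is about 0.6–0.65 of normal, which compounds to a roughly four- to eightfold deficit.

Saturation could hide part of this. Cell-adapted Gt grows well in DF-1 cells, and if the vector culture runs out of targets before 48 hours, the slower culture can catch up. Even complete infection of both would leave a gap approaching twofold, however, because each expressing cell still yields less.

Transfection stress or an interferon response could also lower yield, but the matched vector shares these effects and the monolayers grow alike. Washed-off inoculum contributes negligibly beside new progeny. Without a cyclophilin A effect, the titres should therefore match.

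The 48-hour titre should be lower than vector, most likely by severalfold (roughly 0.5–1 log), shrinking towards twofold if the cultures have plateaued. Supernatant RNA should fall in the same direction. A 24- or 36-hour sample would help show whether the gap had already begun to close.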